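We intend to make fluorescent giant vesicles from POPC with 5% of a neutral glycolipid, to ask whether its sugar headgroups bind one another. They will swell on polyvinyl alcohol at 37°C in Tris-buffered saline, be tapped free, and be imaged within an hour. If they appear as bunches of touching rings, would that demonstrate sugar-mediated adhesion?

You would be inferring attraction from proximity, among objects made on the same surface. Such objects can end up together simply because they grew together and were dislodged together.

Plain DOPC, with no sugar at all, gives your predicted picture. At physiological salt it swells as packed domes anchored to the film, for reasons still uncertain, and tapping detaches them in clusters, although it frees single vesicles in low salt. I suspect your mixture could do likewise, and you would credit the glycolipid with the work of the harvest.

Aim to start from isolated vesicles, using little lipid and mild flow. Deposit about 1.3 µg/cm², swell in 1 ml, and gently pipette 200 µl up and down just above the film, with no tapping or sonication. Count single, clustered and defective vesicles against a tapped chamber to check that this helps with your lipids. Then test whether initially single vesicles stick when they meet, alongside pipette-harvested controls lacking the glycolipid.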